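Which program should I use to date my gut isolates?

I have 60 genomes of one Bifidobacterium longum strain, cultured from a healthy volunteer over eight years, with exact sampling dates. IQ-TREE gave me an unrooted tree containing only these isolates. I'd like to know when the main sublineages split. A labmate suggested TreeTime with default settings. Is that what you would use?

Best answer: I'd choose BactDating, treedater or LSD with root search on, because they find the root while fitting the dates. With branches measured in substitutions, run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`.

TreeTime roots by root-to-tip regression, which overlooks shared ancestry and can choose the wrong branch, leaving durations at odds with substitution counts. Even for perfectly clocklike evolution, something like a third of those fits can fail diagnostics, compared with one in twenty or fewer for joint fits. That comes from narrow simulation evidence, so test your own tree in DiagnoDating.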